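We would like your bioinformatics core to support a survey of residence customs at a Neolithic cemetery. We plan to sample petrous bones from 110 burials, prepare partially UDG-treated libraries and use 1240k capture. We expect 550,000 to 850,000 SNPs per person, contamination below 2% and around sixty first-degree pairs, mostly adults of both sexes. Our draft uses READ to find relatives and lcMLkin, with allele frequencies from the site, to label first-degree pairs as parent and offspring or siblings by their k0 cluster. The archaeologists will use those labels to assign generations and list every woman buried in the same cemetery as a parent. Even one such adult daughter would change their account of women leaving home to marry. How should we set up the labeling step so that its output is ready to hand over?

I first wonder whether the data can separate the two relationships. Even two of the poorer samples should overlap at roughly 550,000 × 550,000 ÷ 1,240,000, or about 244,000 SNPs, which is ample for finding first-degree pairs. Partial UDG treatment with end trimming handles most damage, and contamination is low.

Parent and offspring have a true k0 of zero, while siblings scatter around 0.25, so I expect two clusters. But many SNPs will rest on one or two reads, and the allele frequencies come from a small, interrelated group. Estimates could shift enough to misplace an unusually similar pair of siblings. Two sisters labeled as mother and daughter would create the very finding that changes the account, so I cannot rely on clusters alone.

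Next I consider what happens to a correct label when the archaeologists receive it. They need to know who the parent is, and k0 is symmetric. An adult woman paired with a man could be his daughter, buried at home, or his mother, who married in. Those readings have opposite implications. Age at death cannot decide, since a daughter can die older than her father did, and radiocarbon will rarely resolve one generation. The X chromosome does not settle it either, because in both cases the man shares his entire X with her.

Mitochondria help more. Different haplotypes exclude mother and son, leaving father and daughter. A match favors mother and son without proving it, particularly if the haplotype is common locally. For two adult women, a true parent and offspring relationship establishes an adult daughter whichever way it runs.

I would therefore keep READ and lcMLkin for provisional labels and add two precautions before handover. First, I would confirm every pair involving a woman along the chromosomes, using KIN to look for the long stretches of no sharing that siblings have and parent and offspring lack. Second, I would assign direction separately from genetic sex, mitochondrial haplotypes, deaths in childhood and third relatives, marking it unresolved wherever both pedigrees fit.

I am confident that most k0 labels will hold, but I expect some pairs to remain without an assignable generation.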